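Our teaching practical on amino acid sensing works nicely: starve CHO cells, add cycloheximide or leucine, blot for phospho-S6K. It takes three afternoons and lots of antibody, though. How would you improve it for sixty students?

I'd replace the blot with a 96-well in-cell western for phospho-S6 S240/244. It takes two afternoons, and phospho-S6 is abundant and stains much better than phospho-S6K.

Have students work in pairs with twelve wells each, covering fed, starved, leucine, cycloheximide, cycloheximide plus rapamycin, and no primary in duplicate. The class then fits on four plates, seeded by staff the day before.

On the first afternoon, starve for 60 to 90 minutes, treat for 30 to 45 minutes at your usual doses, and have demonstrators fix in 4% formaldehyde for 15 minutes. Permeabilise, block and leave in primary overnight. At 40 µL per well and 1:1,000, the class needs about 12 µL of antibody. On the second, add fluorescent secondary and a cell stain for normalisation, scan and pool the results. Ask students to predict the cycloheximide result while they wait. Present leucine as the direct test of sensing, because cycloheximide spares amino acids but may also raise the signal by depleting mTORC1 inhibitors such as NPRL2 and REDD1. Rapamycin blocks the signal either way.

Pilot the timings once, because S6 responds more slowly than S6K, and show one of your existing blots to demonstrate specificity.

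Without a suitable scanner, use a fluorescence microscope, or an HRP secondary with TMB in a plate reader. If blotting is itself a learning objective, lyse directly in sample buffer, share precast gels and incubate only the S6K strip of each membrane.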